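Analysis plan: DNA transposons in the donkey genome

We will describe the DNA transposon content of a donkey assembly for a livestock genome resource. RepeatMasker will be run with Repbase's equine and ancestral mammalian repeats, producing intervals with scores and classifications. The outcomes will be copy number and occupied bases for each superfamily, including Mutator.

Before any hits are totalled as Mutator, each contributing family will be checked against the catalytic DDE domain of Mutator-like element (MULE) transposases. Sequences labelled as MULEs in horse lack a detectable MULE transposase, as do Repbase's supposedly autonomous zebrafish entries. Donkey hits will simply inherit library names, so those names alone will not be accepted.

Consensuses will be translated in six frames and searched against trusted transposases spanning diverse MULEs, hAT, P and other superfamilies. The references will exclude both the candidates and our controls, which will be known intact and decayed MULEs. If the controls go undetected, non-matches will not be interpreted as labelling errors.

For families lacking a transposase, we will first seek termini shared with a validated family, supported by equal target site duplication length, usually 8–11 bp in MULEs. Terminal inverted repeats will not be required.

Families with a best domain match to MULEs, or a clear link to a validated family, will enter the Mutator totals. Those clearly matching another superfamily will be transferred. All others will appear separately as unconfirmed, and an empty Mutator category will read "none confirmed".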